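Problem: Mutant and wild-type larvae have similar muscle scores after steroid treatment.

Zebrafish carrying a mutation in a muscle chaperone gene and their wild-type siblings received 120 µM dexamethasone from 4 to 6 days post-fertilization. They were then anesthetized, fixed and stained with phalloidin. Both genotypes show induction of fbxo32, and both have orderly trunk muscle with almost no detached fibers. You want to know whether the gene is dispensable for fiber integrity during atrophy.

Calling the gene dispensable would mistake intact fibers for strong ones. Larvae mostly rest, so weakened fibers probably never bear enough strain to detach.

Remedy: Repeat the treatment, and provoke swimming with heat just before fixation.

1. Prepare drug and vehicle groups of each genotype, heated and unheated, with at least 20 larvae per group across three experiments.
2. When dosing ends, hold larvae awake for 1 hour in medium measured at 39 °C. Leave unheated groups at 28.5 °C. Check that the genotypes swim comparably.
3. Record deaths, and only then add 0.2 mg/mL tricaine. Fix promptly in 4% paraformaldehyde at 4 °C for at least 18 hours.
4. Stain and count detached fibers blind. Compare classes of 0, 1–6, and 7 or more by chi-square test, or an exact test if counts are sparse.

These settings have limited support, so pilot for mild damage in treated wild types and almost none with vehicle. Because heat also stresses proteins, report susceptibility to detachment under heat challenge.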